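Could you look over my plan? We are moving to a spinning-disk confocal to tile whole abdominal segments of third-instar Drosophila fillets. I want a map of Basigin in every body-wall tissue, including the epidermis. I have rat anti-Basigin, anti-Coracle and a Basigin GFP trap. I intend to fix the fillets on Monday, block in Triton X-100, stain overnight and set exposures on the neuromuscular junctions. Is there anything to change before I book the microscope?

Put the primary antibody on the fillets while they are still alive. Fixing first can leave epidermal Basigin undetectable even though neurons and neuromuscular junctions stain well. On any microscope, your junctions would then reassure you about a map that omits a tissue.

Cover each fresh fillet with antibody, initially 1:100 in detergent-free saline, for 15 minutes at room temperature. Give it three 3-minute PBS rinses, then immediately fix in 4% paraformaldehyde for 18 minutes, shaking gently. Wash, permeabilize and block with Tween-20, starting at 0.3%, before adding anti-Coracle and then secondaries. Leave out Triton throughout, since this rat antibody reportedly needs Tween. That swap alone will not restore the epidermis.

Choose dilution and exposure using the epidermal signal, which should outline cells and follow some dendrite segments, overlapping Coracle. Support for this procedure is qualitative, so before tiling, image fixed-first and no-primary fillets at the same settings. Check your GFP trap too, because antibodies can cluster proteins on live cells. Describe the result as a map of accessible surface Basigin.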